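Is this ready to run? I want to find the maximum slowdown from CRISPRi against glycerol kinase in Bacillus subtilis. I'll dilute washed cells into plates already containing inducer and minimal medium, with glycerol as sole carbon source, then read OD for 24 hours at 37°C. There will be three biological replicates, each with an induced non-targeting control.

The usual concern would be dCas9 toxicity, but your control will reveal that. What catches my eye is that the cells must establish a culture while already carrying a disadvantage. Whichever ones partly evade it will contribute disproportionately to what you measure. Plasmids encoding phage defences offer a precedent: some cloning strains yield only damaged copies, possibly because cells with working ones fare badly.

Your evaders could simply be cells with less knockdown and more glycerol kinase, which sequencing wouldn't expose. If they dominate on leaving lag, your reported maximum will be too small.

I'd add a second timing first, because the earliest induction isn't always the most effective. With a catabolic target in Pseudomonas putida, waiting for exponential growth can nearly double the slowdown, though neither the mechanism nor its reach to Bacillus is established. Start extra wells at 180 µL without inducer. When ln(OD) begins a steady rise, add 20 µL of tenfold stock, with upwards of three doublings still available to deplete existing kinase. Compare minimum rates from short sliding windows, since fitting the whole curve would hide the delayed effect.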